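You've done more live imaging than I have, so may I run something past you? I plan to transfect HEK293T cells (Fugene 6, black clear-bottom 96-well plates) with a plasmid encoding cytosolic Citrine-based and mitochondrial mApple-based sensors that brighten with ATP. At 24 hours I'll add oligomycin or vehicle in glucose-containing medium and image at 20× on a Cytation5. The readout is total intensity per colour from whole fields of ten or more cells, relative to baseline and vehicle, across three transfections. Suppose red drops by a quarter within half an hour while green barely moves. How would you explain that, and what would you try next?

Each colour follows ATP in its own compartment, so whole-field totals should work without resolving individual mitochondria, and the vehicle wells account for bleaching and drift. Oligomycin stops ATP synthase, which directly supplies the matrix, while HEK293T cells in glucose can make plenty of cytosolic ATP by glycolysis.

I do wonder about pH, since these fluorescent proteins dim with acid. But blocking proton return through the synthase should leave the matrix slightly more alkaline, if anything, which would brighten mApple. That pushes against your drop, so it is a poor explanation for it.

I'd take this as a real fall in mitochondrial ATP, with glycolysis holding the cytosol steady. The response isn't linear, so a quarter less fluorescence needn't mean a quarter less ATP.

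Next I'd add 2-deoxyglucose at around 25 mM, alone and with oligomycin. Green should fall with 2-deoxyglucose, and the combination should pull both colours down hard. Then I'd replace glucose with galactose, where the cells depend on respiration and oligomycin alone should lower green too.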